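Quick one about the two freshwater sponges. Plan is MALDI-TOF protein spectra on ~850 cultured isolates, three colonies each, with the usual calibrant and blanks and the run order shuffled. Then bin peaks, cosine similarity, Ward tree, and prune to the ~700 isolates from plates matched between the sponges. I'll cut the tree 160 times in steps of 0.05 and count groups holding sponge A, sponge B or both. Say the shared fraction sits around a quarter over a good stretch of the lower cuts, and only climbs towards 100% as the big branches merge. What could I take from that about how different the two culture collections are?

Let's start with what the curve has to do. At the top of the tree everything joins one group, so the climb towards 100% is guaranteed. At the very bottom every isolate stands alone and nothing is shared. Our information lies in the stretch between, where groups gather isolates with similar spectra.

Could our binning, cosine distance or Ward linkage have manufactured the quarter? They can certainly move borderline isolates and change the height at which groups merge. But both collections go through the same processing, the run order is shuffled, and the plates are matched. To turn substantial overlap into a quarter, the method would have to keep separating near-identical spectra according to their sponge, and it never sees that label. Splitting at bin edges should mostly heal as we raise the cut, so a long plateau argues against it. Another pipeline might give us a somewhat different percentage, but is unlikely to reverse the picture.

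We should also ask how many groups are too small to be shared. A singleton never can be, and with equal collections a pair is mixed only half the time by chance, whereas a group of five is mixed about 94% of the time. If tiny groups dominated, a quarter would be unremarkable. With 700 isolates and a fraction that holds steady as groups merge and grow, that is unlikely to be the whole explanation. Shuffling the sponge labels on the existing tree would show us how much it contributes.

So we can reasonably say that the collections differ substantially at fine spectral resolution, with about a quarter of groups recovered from both sponges and three quarters from only one, while sharing broader groupings. That is a fraction of groups, and the shared ones could still hold many of the isolates. It describes what we cultured from these two sponges, without making the groups species or showing that a type missing from one collection is absent from that sponge.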